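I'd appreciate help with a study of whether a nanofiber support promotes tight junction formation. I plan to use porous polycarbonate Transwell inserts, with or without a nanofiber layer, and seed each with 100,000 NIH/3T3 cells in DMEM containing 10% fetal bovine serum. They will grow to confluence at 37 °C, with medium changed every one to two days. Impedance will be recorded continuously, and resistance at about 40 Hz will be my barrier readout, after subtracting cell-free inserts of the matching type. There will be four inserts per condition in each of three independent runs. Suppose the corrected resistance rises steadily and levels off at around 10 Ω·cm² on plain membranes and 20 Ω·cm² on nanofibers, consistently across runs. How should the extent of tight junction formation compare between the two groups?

Start with what a 3T3 cell does after landing on your insert. It is a fibroblast, so it attaches, spreads, crawls and lays down matrix. Over the following days it meets its neighbours, slows its division and forms cadherin contacts and gap junctions. It does not polarise and assemble the continuous claudin-based belt that seals an epithelium. It does express ZO-1, but uses it at those other contacts. For your interpretation to hold, the fibers would have to induce an epithelial programme in these cells, which is very unlikely from a change of support in ordinary serum medium.

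The resistance can still rise, because cell bodies obstruct current. As the cells cover pores and crowd together, ions must take longer, narrower routes beneath and between them, and the signal levels off when growth does. On nanofibers, the cells may spread differently, occupy spaces in the mat, overlap and fill gaps with matrix. Your matched blanks remove the resistance of the bare support, but not this interaction between cells and support. An extra 10 Ω·cm² is well within what such effects could produce. Some leaky epithelia do read this low, but tight barriers reach hundreds or thousands of Ω·cm², and measuring at 40 Hz does not identify what is obstructing the current.

I would expect essentially no tight junction formation in either group. The doubling would be a reproducible difference in how the fibroblast layer obstructs ions, most likely through coverage, packing or attachment. To test your question, use a junction-forming line such as MDCK or Caco-2, keep 3T3 as a negative control, and pair resistance with tracer permeability and staining for continuous claudin and occludin at cell borders. ZO-1 staining alone would not settle it.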